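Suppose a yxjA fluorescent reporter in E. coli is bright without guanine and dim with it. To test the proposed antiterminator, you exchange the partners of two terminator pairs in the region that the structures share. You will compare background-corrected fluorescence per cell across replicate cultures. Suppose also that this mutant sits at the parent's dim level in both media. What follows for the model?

Let a be the fraction of transcripts forming the antiterminator, and t the termination efficiency of the rest. Fluorescence is roughly proportional to readthrough:

F ∝ a + (1 − a)(1 − t).

Swaps aim to reduce a. Several together can also reduce t despite preserved complementarity, which makes a bright mutant ambiguous. Here, however, two swaps give low F in both media. Both terms must be small, requiring low a and high t. The ordinary design has therefore worked. Count it as support for the antiterminator, and add no further swaps.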